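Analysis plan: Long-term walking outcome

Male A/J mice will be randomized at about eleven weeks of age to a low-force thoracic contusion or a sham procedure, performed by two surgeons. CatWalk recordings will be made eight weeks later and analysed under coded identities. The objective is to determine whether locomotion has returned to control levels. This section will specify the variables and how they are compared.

The primary variables will be the percentages of time in girdle support (forepaw pair or hindpaw pair alone) and four-paw support, both of which are altered by this injury in A/J males. Regularity index and print position will be secondary because they can fail to show the persisting deficit. The strain's poor sham performance is the probable reason for print position and a possible one for regularity.

Baseline gait will be described in a preoperative subset and in shams at the endpoint. Each recording will comprise at least three uninterrupted runs, with measured speeds and verified paw assignments. A/J shams will be the sole reference for injury effects.

Each primary variable will be modelled as support = group + surgeon, with a random intercept for mouse. The model will then be refitted with run speed, and both estimates reported. A difference that disappears on adjustment will be described as possibly reflecting slower walking.

Basso Mouse Scale scores will accompany all gait results. If support differs or Basso scores remain depressed, recovery will be reported as incomplete, whatever the secondary variables show.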